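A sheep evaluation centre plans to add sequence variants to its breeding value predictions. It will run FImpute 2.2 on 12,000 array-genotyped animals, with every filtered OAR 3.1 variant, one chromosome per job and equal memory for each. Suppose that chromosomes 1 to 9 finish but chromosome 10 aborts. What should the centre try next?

When larger jobs succeed and a smaller one fails, the contents of the input deserve attention before its size. A procedure that reconstructs missing information may founder on one short section with too much to resolve and too little to resolve it with.

Chromosome 10 has such a section at 70–74 Mb, dense in sequence variants and sparse in array markers, probably owing to duplication, assembly error or extreme polymorphism. Buying memory could waste time, while dropping the chromosome would sacrifice mostly usable data.

The centre should delete those four megabases from the reference genotypes, target genotypes and map, renumber the marker indices, and rerun. The job should then finish, although evidence across panels is thin. It should also count variants and markers per megabase on every chromosome, against the chromosome medians. Similar blocks should be excluded if they stop a run and otherwise flagged, because they can impute badly even in completed jobs.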